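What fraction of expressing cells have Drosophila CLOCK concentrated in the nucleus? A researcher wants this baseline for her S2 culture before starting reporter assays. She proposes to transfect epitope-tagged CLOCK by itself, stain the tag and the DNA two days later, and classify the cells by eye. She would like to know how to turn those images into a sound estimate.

A localization image arises as protein is made in the cytoplasm, carried into the nucleus, and retained, exported or degraded. The nuclear signal reflects the balance of those processes. If a carrier is scarce enough to restrict import, the score reflects its supply as well as the cargo's properties.

That is the concern for PER and TIM, whose entry is restricted by too little importin α1. When they enter slowly and partially, one compares added importin α1 with empty vector before interpreting the result.

For the same argument to apply here, CLOCK's localization would have to be sensitive to that supply. Yet CLOCK remains nuclear after importin α1 knockdown, so the estimate follows directly from ordinary counts.

On coded images, classify at least 100 expressing cells as nuclear (N), uniform (U) or cytoplasmic (C), using the DNA stain to locate nuclei. Each cell belongs to one class, so the nuclear fraction is N / (N + U + C). She should transfect CLOCK alone and report this fraction with its spread across independent transfections.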